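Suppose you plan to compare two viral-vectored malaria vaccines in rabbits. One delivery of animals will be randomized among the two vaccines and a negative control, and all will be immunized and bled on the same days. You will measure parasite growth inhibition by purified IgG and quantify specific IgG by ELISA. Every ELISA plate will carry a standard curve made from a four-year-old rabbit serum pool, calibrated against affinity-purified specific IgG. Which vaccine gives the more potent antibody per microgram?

Compare the two vaccine groups directly, just as planned, assaying all the samples together with the groups balanced across plates. Multiply each IgG concentration in the growth assay by that rabbit's specific-to-total IgG ratio. Then interpolate its EC50, the specific IgG concentration that halves growth. A rabbit that never reaches 50% inhibition gets a lower bound.

Now, some of you will be uneasy about that four-year-old pool. When does old serum get us into trouble? It does so when it stands in for a vaccine group. Separate rabbit cohorts given the same vectored malaria vaccine can differ two- to threefold in potency per microgram, even when the old sera are measured again. The evidence is slim, and nobody knows the cause.

But look at the job our pool is doing. It converts ELISA signal into mass, in the same way for everyone. Both vaccine groups come from one randomized batch, so our comparison never crosses cohorts. Keep the pool as your standard, and report the EC50 ratio with its confidence interval alongside the specific IgG levels.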